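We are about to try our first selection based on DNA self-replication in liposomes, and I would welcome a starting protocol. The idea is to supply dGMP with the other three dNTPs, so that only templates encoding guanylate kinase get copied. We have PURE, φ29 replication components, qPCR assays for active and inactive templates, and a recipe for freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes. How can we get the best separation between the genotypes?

Add cholesterol from the outset. With the recipe you have, inactive templates fail to replicate on their own but are copied substantially in the company of producer liposomes. Putting each genotype in its own compartment does not prevent this, and you cannot count on a nucleotide's charge to keep the benefit local.

1. Mix DOPC, DOPE, DOPG, cardiolipin and cholesterol at 35, 25, 8.5, 1.5 and 30 mol%, respectively.
2. Coat your beads and use them fresh. Storage at −20 °C for longer than two days can spoil the reaction with this mixture.
3. For a first run, encapsulate the genotypes separately, freeze-thaw them, and only then mix them 1:1, with DNase in the outer solution. Keep some inactive liposomes unmixed for comparison.
4. Determine each template's fold amplification from starting and final qPCR samples.

The active-to-inactive amplification ratio should be roughly twice what the original membrane would give. Inactive DNA will still gain something from the producers, so plan for that background and take the cholesterol recipe forward into your selection.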